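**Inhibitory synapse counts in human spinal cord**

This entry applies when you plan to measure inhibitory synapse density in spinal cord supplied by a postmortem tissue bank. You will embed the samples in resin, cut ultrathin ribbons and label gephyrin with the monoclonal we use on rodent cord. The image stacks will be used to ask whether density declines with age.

Most people would simply stain and count, but antibody failure can mimic synapse loss. It does with PSD-95 clone K28/43 in autopsy cortex. Whether gephyrin behaves similarly is not established, so check.

1. Stain banked and known-good rodent cord together, to expose tissue effects.
2. Include an independent gephyrin antibody to test your clone, and anti-synapsin to locate synapses.
3. If both gephyrin antibodies fail, inspect preservation and processing, since loss remains unproven.
4. If only yours fails, try its siblings on banked cord, since they may differ.
5. If both agree at synapses in both tissues, keep yours and count.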